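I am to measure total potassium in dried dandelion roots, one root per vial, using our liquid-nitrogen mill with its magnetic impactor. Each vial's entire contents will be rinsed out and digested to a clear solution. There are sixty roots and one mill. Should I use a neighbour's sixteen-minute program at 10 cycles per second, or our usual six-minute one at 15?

Ours uses full speed, and driving a step that hard can give less of what it's meant to make. In these mills, root powder can be twice as coarse at 15 as at 10, however many cycles I add. If I needed fineness, I would settle the rate before the time.

But to bias potassium, coarseness would have to make a subsample unrepresentative or leave material unextracted. I'm taking everything and dissolving it completely, so larger grains deliver the same potassium. Our powder may well be coarser, and the answer won't change. I'll use the usual program at 15, digest each whole sample, and save ten hours of milling.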